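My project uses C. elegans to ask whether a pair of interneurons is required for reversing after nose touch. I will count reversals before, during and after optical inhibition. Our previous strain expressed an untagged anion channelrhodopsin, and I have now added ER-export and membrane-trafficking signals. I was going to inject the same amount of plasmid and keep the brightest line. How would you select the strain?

Select for normal behaviour with adequate inhibition, because the brightest line may express too much. If the signals improve delivery in worms, you will need less opsin, and a surplus could disrupt reversals before illumination.

Make lines at your usual concentration and at, say, a quarter of it, keeping total DNA constant. Before activation, compare dark-reared, retinal-fed worms with the parental strain and no-retinal controls. Exclude light leaks, reject impaired lines even if they respond to light, and keep the lowest expresser that silences well. This caution comes from fly larvae, so your controls must establish whether it applies.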